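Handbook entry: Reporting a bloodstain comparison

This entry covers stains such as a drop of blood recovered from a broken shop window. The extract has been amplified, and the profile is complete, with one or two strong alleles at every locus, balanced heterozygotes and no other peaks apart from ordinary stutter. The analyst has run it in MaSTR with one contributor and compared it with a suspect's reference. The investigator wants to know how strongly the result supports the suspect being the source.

Most analysts would report the sub-source likelihood ratio (LR), and here that is right.

1. Check the contributor number, because MaSTR's Simple ("sub-source") LR ignores contributor position between loci. In mixtures, especially overcounted ones, it can favour non-contributors, so those need the Overall LR, which averages whole-profile LRs over positions.
2. Note that this stain has one contributor. With only one position to occupy, nobody can match different components at different loci, and the two calculations coincide.
3. Report the LR as usual, since there is no positional inflation to remove.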